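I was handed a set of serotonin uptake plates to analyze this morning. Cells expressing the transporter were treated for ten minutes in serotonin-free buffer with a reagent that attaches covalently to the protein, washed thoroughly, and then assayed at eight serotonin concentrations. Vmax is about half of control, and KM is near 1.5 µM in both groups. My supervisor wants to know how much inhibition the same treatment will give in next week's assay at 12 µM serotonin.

My first question is whether serotonin can change how much inhibitor is bound. It can with a reversible compound that prefers the inward-facing transporter. Raising substrate fills that state, more compound binds, and potency climbs even though a noisy KM looks steady. For such a compound I would want IC50 values at both ends of the substrate range.

Here, though, the attachment is covalent, and the free reagent was gone before any serotonin arrived. The modified fraction was fixed during treatment. Shifting conformations afterward cannot recruit more inhibitor, so extra titrations at different serotonin levels would serve no purpose.

The ordinary reading holds: about half of the transport capacity has been removed, and what remains has its usual KM. I will fit both groups to v = Vmax[S]/(KM + [S]), inspect the residuals, and calculate the treated-to-control Vmax ratio with its confidence interval.

I will tell my supervisor to expect about 50% inhibition at 12 µM, using the same reagent concentration, buffer, treatment time and washes.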